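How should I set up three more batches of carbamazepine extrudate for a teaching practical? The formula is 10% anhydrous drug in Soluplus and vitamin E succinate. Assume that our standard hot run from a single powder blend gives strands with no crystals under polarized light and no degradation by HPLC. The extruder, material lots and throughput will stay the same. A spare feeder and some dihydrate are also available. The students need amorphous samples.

Use your standard blend and leave the spare feeder in the cupboard.

The dihydrate earns its place when crystals survive extrusion, or when the heat needed to remove them damages the drug. At 10% in this carrier, it becomes amorphous near 60 °C if it is kneaded hard into an existing melt. Operators find that the benefit vanishes when it goes in with the unmelted polymer. Someone whose blended hydrate had failed should therefore try downstream addition before giving up on it.

What settles your case is that the ordinary process already gives undegraded strands with nothing visible under polarized light, a check that picks up crystals even diffraction misses. You are changing neither the equipment nor the materials, so there is no fault to fix. Switching would bring water into the product and give you another feeder to calibrate, while cooling the barrel would greatly increase the torque.

Blend the anhydrous drug with the carrier, run your established settings, and release the three batches after the usual microscopy and HPLC.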